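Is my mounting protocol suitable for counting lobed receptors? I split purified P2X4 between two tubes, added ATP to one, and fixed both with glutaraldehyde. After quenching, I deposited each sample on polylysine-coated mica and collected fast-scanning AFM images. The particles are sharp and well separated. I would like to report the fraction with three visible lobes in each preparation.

A protein has to move against its attachments to change shape on mica. That is why polylysine can make receptors look sluggish when ligand is added after adsorption, and why live recordings call for weak attachment and particle averaging. Your receptors met ATP and were fixed in the tube, so the coating had no response left to hinder. Keep the polylysine, which suits static images. Score all well-separated particles by the same criteria in both samples, without imposing symmetry, and divide the three-lobed count by the total. Report these as fractions of fixed receptors.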